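An iron-uptake assay asks whether a compound helps bacteria obtain iron, by comparing growth with and without it. When the broth includes casamino acids, a digest of milk protein, that supplement can deliver iron itself. The controls flourish and the compound's benefit is obscured. More broadly, a background that does a treatment's work makes the treatment seem feeble.

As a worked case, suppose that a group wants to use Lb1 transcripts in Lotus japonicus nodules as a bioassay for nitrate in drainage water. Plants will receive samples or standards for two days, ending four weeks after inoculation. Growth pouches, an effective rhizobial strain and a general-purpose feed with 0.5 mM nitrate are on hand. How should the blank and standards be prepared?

Made up in that feed, the blank would resemble the enriched broth, with part of the response already under way. Standards would show too little repression relative to it, and a sensitive stretch of the curve would be lost. The group might wrongly decide that Lb1 cannot detect dilute nitrate.

A concentration low enough for nodulation is not necessarily too low for this gene: two days at 0.5 mM reduces its transcript to roughly 40% of the nitrate-free level. The plants should therefore be raised from inoculation on nitrogen-free Broughton and Dilworth medium, which should also serve as blank and diluent. Include 0.5 mM KNO₃ as a standard in its own right, alongside 5 and 10 mM and matching KCl controls. Harvest all pouches at the same age, and plot expression relative to the nitrate-free blank.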